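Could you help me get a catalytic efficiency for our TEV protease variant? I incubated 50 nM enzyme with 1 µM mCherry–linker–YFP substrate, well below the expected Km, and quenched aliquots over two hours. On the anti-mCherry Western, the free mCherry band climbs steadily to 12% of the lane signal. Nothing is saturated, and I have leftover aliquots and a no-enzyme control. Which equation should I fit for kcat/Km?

The usual input to this fit is product signal over total signal, P/(P + U), but that assumes free mCherry and the fusion give equal signal per molecule. Free mCherry can be detected so poorly that cleavage reads five to nine times too low, even without saturation. Your 12% could mean more than half, and the rate would inherit the error. Evidence on how often this happens is limited, so check your system before fitting.

First, blot the leftovers with anti-GFP and calculate cleavage from the YFP side. Disagreement reveals bias.

Next, run equal amounts of fully digested and undigested substrate beside the time course. Calculate the mCherry response as k = P(fully digested)/U(undigested), then correct each point with f = P/(P + kU).

Confirm the curve without a transfer by following FRET loss in a fresh reaction, scaled between uncut and fully cut controls.

Once these agree, fit f = 1 − exp(−k_obs × t) and divide k_obs by the active enzyme concentration to obtain kcat/Km.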